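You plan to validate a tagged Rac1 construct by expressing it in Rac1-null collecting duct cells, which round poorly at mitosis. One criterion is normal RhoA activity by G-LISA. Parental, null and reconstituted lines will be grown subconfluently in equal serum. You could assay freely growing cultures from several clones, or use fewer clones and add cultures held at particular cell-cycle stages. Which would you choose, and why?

Model answer: The first option characterizes a varied population by its mean. When only some members carry a trait, the others water it down, and the mean conceals both its strength and its owners. Thus a slight dip in average nucleosome coverage at the ends of unstable yeast transcripts really belongs to a subset of catalogue entries, which may be misclassified.

Here the subset is the cells preparing to divide. Mixed with all the others, they contribute so little that even the null line can look normal. A useless construct would then pass the test, however many clones were examined.

I would choose the second option, because the null line's excess RhoA activity appears in G2 and must be sought in synchronized fractions. For each line I would prepare an asynchronous culture, a G1/S culture by double thymidine block, and a G2 culture with about 9 µM RO-3306 for 16–20 hours, lysed without delay. Across at least three experiments, the construct meets the criterion only if the null line shows its G2 excess and the reconstituted line returns to the parental G2 level.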